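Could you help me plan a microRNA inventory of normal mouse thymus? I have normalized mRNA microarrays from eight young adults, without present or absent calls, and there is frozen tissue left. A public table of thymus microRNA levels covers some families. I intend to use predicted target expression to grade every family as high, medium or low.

Aim for a shortlist of active families, because the arrays cannot support three grades. In mouse tissues, microRNAs with raised targets on microarrays are not detectably scarcer than those with unshifted targets, although equal abundance hasn't been shown either. Lowered targets do mark more abundant microRNAs on average, with heart the exception.

1. Average the log signals across animals and retain genes above the median, as a substitute for detection calls.
2. Use TargetScan conserved seed predictions. In mouse brain, liver and skeletal muscle, they recover more known microRNAs than miRanda or RNAhybrid, while still missing a third or more overall.
3. Combine microRNAs with the same target-recognition seed into families. Retain those with more than 50 expressed targets.
4. Pool all expressed predicted targets as your background.
5. Ask whether each family's targets lie below that background, using a one-sided Wilcoxon rank sum test and a one-sided Welch t-test. Each p < 0.1 earns a vote.
6. Divide each family's count of targets below the background median by its count above. Give a vote to the highest ratios, taking about as many families as each test passed.
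7. Shortlist families with two or three votes.

Next, use your public table to see how this behaves in thymus. Reverse the tests and ratio to define a raised group, and treat families shifted neither way as unshifted. Compare the measured abundance of the lowered and raised groups separately with the unshifted group, using confidence intervals. If the lowered group is more abundant and the raised group shows no difference, use lowering alone. If the raised group is reproducibly scarcer, take that as a hint of scarcity. If neither differs or the intervals are wide, rely on RT-PCR.

The screen flags some scarce microRNAs and cannot separate family members, so spend your frozen tissue on direct assays of the candidates you care about most.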